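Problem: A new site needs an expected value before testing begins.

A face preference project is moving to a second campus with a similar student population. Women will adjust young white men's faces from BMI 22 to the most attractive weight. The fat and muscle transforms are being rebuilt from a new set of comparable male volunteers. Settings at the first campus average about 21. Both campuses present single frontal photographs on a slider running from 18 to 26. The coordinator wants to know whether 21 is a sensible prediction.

An earlier optimum becomes misleading when it is carried across stimulus formats. Going from frontal photographs to 3D heads in front and half-profile views, for instance, can raise it by about one and a half BMI units. Here both campuses use frontal photographs. Only the raters and the men behind the transforms are changing, and such changes usually have small effects. Use 21 as the prediction, with no correction, and proceed normally.

1. Record the expected value in advance. Where the first campus has separate fat and muscle means, carry each over to its own slider. Use the existing spread between raters to plan the sample size.

2. Rank the new volunteers on fat, controlling for age, height and muscle. Rank them again on muscle, controlling for age, height and fat. Average about ten faces at each extreme to make high and low prototypes. BMI alone would mix the two components.

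3. Generate each image as new shape = original + (desired BMI change / BMI gap between prototypes) × (high prototype − low prototype). Make fifteen steps covering four units on either side of 22.

4. Confirm that the changes are visible, then run the task with the established instructions and a randomized trial order.

5. Average each woman's settings for each component. Report the group means with confidence intervals, and test them against 22 to assess slimming.

6. Inspect the trial-level distributions, particularly if a mean lands near the midpoint, since indifferent responding also averages there.

7. Compare the campuses directly. A difference of a couple of tenths would be unremarkable. If they agree, combine the data, retaining campus as a factor.

Describe the result as a preference for young men's faces in frontal photographs. How closely it matches judgments made in person remains unknown.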